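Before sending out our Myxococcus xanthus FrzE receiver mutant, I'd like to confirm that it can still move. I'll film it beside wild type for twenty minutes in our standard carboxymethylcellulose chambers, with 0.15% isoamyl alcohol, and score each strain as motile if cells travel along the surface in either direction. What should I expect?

A disabled inhibitor combined with a saturating stimulus does give me pause, because that combination can silence a switching response. At your dose, receiver mutants nearly stop reversing, probably because the pathway is overdriven. Anyone counting reversals could mistake them for kinase nulls.

To mislead you, though, that loss would have to enter your score, and you are asking only whether cells travel. Frz signaling governs when they change direction, and even kinase nulls move. A cell that keeps going one way meets your criterion just as well as one that turns back.

Expect both strains to be motile. Use your standard chambers and dose, and score the films as planned.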